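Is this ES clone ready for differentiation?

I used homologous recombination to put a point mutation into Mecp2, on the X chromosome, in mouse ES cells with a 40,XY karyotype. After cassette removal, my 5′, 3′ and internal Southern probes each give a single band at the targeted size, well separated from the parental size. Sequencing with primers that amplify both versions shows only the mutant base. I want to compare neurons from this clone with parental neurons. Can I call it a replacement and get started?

Yes, call it a replacement and start the differentiation.

Correct fragment sizes can mislead when the cell also has an untargeted copy of the locus. Targeting sometimes creates a tandem duplication extending beyond the diagnostic restriction sites, leaving a normal copy next to the engineered one. In an autosomal heterozygote, the other chromosome already contributes a normal band and a normal base, so nothing looks wrong. Someone in that position has to measure dosage, or show that the normal sequence disappears in a homozygote or opposite a distinguishable null.

Your gene is X-linked and your cells have one X, so there is no second chromosome to provide that cover. A retained normal copy would have shown up as a parental band and a mixed peak. You see neither, and digital PCR or genome sequencing is unnecessary for this question.

I would proceed in the ordinary way:

1. Save the blots with the parental lane alongside the clone, together with the restriction map and sequencing trace. The loss of the parental band is your key evidence, so show that part of the membrane in the figure.

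2. Expand the clone, test it for mycoplasma and freeze stocks at an early passage.

3. Differentiate mutant and parental cells side by side at similar passage numbers, and repeat this in independent batches. Include a second targeted clone if you have one, because clones can differ for reasons unrelated to the mutation.

4. Measure Mecp2 RNA and protein in the neurons, since a point mutation can alter their abundance. You can attribute the clone's MeCP2 protein to the mutant gene without a mutation-specific antibody.

5. Describe the cells as hemizygous knock-in cells. State that all three probes gave the targeted fragments and that neither blotting nor sequencing detected the normal allele.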